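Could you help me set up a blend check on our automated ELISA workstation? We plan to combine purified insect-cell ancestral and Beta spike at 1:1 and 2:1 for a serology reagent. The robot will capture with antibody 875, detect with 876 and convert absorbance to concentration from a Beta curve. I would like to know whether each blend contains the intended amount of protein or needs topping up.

A quick run would report roughly half the protein present, and you would top up perfectly good blends. With this pair, ancestral spike reads about fourfold low on a Beta curve, although either antibody alone binds both variants well. Measure each component separately.

1. Set aside intact, purified stock of each variant, prepared like the blend ingredients, and quantify it by A280. These are your two standards.
2. For Beta, program the robot to add antibody 879 after antigen capture and before detector 876, and use the Beta curve. This masks ancestral spike, which would otherwise inflate the Beta result by roughly 20–40% at your ratios, and gives essentially complete Beta recovery.
3. For ancestral spike, use separate wells with detector 886 and the ancestral curve.
4. In each assay, confirm that the unwanted variant alone reads blank and that known blends give the expected recovery across your working range.

Add the two concentrations to get the total, and top up a component only if it falls short against its own standard.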